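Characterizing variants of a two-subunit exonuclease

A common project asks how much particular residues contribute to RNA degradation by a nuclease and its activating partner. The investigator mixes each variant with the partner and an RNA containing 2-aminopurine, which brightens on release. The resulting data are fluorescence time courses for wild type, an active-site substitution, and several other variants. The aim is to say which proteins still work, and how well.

It is tempting to treat the active-site variant as background, but doing so erases any activity it retains. Inactivity has to be measured. Results for SARS-CoV-2 nsp14 D90A/E92A, for instance, vary among laboratories for reasons still untested, so pilot each preparation and check it by FRET or gel.

Set zero with enzyme-free substrate. Convert each reading F to fractional cleavage as (F − F_RNA)/(F_free − F_RNA), using equimolar standards of intact RNA and free reporter. Record well past the wild-type plateau, especially with a penultimate reporter, whose two excisions produce a lag. Compare lags and the following linear slopes per unit enzyme, because slow variants catch up at late endpoints.

An unexpected rise should not be dismissed as contamination without a test. Purify the subunits separately, then assay the partner alone, every variant alone, and each pair at matched concentrations. Comparable activity in one component suggests a stray RNase. Activity that emerges only in the pair supports intrinsic catalysis, although wild-type carryover cannot be excluded. Report activity as detected or not detected, alongside the conditions and detection limit.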